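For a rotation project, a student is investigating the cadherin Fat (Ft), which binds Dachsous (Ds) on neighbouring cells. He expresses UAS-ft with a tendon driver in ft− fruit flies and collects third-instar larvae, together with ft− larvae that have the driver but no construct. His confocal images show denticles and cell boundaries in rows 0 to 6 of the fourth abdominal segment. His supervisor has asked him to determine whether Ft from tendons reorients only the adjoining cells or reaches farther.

**Question 1. Why can't his two genotypes establish a longer reach, and what should he add?**

An overexpressed protein may alter distant rows without signalling to them, so the outermost changed row can overstate the range. He needs to see what UAS-ft does when Ft has nothing to bind. He should therefore add ds− larvae with the same driver and construct, and ds− larvae with the driver alone, all on matched backgrounds. The second addition is essential because ds− and ft− patterns differ from the outset, notably in rows 2–4. This pair is worth more to him than a wild-type positive control.

**Question 2. How does he turn the images into a range?**

He first uses the boundaries to confirm contacts, as tendon lines are interrupted and mutant rows are uneven. Tendons separate row 1 from row 2 and row 4 from row 5. Rows 0 and 6 thus test a second step, while row 3, flanked by two sources, is set aside.

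Unaware of genotype, he gives each row in each animal the score (anterior − posterior)/(every denticle, including sideways ones). Five larvae per genotype is the minimum starting point, and their scatter determines how many a faint effect would need.

For each row, he calculates (ft− with UAS-ft − ft− without) − (ds− with UAS-ft − ds− without), with a confidence interval that treats larvae as replicates. Only this excess counts. The range ends at the farthest distance with an excess in the direction expected for Ft, away from the source, as long as the intervening cells respond.

**Question 3. What must he check before trusting the answer?**

Rows adjoining tendons in the ds− control should lack clear repolarisation, or he cannot regard it as signalling-dead. He should also see whether row 0 changes where row 1 does, and row 6 where row 5 does, because independent changes count against relay. Lastly, his calculation presumes similar side effects in both mutants, and a small sample with no distant excess leaves weak relay possible.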